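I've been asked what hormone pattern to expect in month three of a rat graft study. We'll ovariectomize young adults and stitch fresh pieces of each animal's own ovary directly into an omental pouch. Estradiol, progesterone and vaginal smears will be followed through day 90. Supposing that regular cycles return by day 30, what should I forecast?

I'd be projecting a late result from an early one. That gets risky when cells live inside a manufactured material, which may alter while they still look healthy. Ovarian cells in coated calcium alginate can lose estradiol output from about day 40-60, despite steady progesterone and suppressed gonadotropins. Only some labs see this, so with capsules I'd check weekly through day 90.

But the suspect there is the gel, perhaps because it calcifies, and our tissue goes in bare. There is no gel to mineralize or stiffen. I can use the ordinary expectation for an established ovarian autograft: continued cycling while follicles remain, with both steroids varying by cycle stage. I'll forecast that and keep the planned sampling.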